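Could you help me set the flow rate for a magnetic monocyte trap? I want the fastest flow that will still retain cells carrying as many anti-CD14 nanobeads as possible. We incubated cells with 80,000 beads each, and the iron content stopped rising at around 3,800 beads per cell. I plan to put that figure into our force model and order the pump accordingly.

Check that loading before you order. Magnetic force scales roughly with bead count, and your cells may hold twice as many, which would roughly double the allowable flow. One incubation can stall despite plenty of free beads, perhaps because the few good binders have been used up.

Prepare five tubes, each with a million cells in 100 µL of cold PBS/BSA, and give them one to five labelling rounds. A round means adding 80,000 fresh beads per cell, incubating for 30 minutes at 4°C with occasional mixing, pelleting at 300 × g for 10 minutes, and removing the supernatant. Wash twice at the end and assay iron. Treat CD14-negative cells identically to track background. Because few bead products have been examined this way, also try the same total dose and time in one incubation.

Use the count where further rounds stop helping, N, in your model. If force balances drag, your flow limit scales by N/3,800. Label your working samples by that same procedure.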